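A molecular weight measurement is meant to tell you how large your polymer is. It can't tell you which polymer you bought. Powder sold as fucoidan, a sulfated carbohydrate from seaweed, can give a perfectly sensible size while containing no detectable fucoidan at all.

Now take antimycin A, which blocks respiration. One lot can stop heart-derived cells dividing while others hardly slow them, though all raise the same stress marker. Nobody knows why. Both materials pass a reasonable check while differing in something that the check never sees.

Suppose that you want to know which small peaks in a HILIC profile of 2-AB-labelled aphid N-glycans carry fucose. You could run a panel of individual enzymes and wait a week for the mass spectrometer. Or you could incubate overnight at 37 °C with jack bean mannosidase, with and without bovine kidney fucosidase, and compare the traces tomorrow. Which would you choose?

Notice that the quicker route assumes that adding one reagent adds one activity. But a product's name doesn't limit its contents, and you observe the effects of all of them. Your fucosidase is closer to the antimycin than to the fucoidan: it does its advertised job, so a positive control would reassure you without excluding anything extra.

As it happens, the kidney enzyme can contain up to about 0.2% β-N-acetylglucosaminidase. A terminal GlcNAc keeps mannosidase off its arm, and by morning that trace has probably removed enough GlcNAc to let a small peak be digested away. You would report fucose in a glycan that never had any.

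So take the slower route, and never assign fucose just because a peak needs both enzymes to disappear. Include glucosaminidase alone in your panel, along with an undigested control. If it moves a peak that resists mannosidase, you have terminal GlcNAc. Then use the spectrum to decide whether fucose is there too, allowing 203.08 Da for each GlcNAc and 146.06 Da for each fucose.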